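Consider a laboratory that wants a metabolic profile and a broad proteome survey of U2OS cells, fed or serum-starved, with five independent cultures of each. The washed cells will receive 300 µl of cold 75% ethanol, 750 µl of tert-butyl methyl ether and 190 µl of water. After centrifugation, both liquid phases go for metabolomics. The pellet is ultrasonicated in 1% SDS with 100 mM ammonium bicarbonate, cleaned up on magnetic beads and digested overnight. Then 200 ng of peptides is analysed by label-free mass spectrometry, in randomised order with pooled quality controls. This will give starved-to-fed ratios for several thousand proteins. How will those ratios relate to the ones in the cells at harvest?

Our proteins come from a solvent-precipitated pellet, so we might wonder whether some escape into the liquid phases or fail to redissolve. Ethanol and ether precipitate nearly all cellular protein, however, and sonication in 1% SDS brings it back into solution well, including most membrane proteins. A few small or very hydrophobic proteins may be under-recovered, but losing the same fraction from both groups leaves a ratio unchanged. Recovery would have to differ between fed and starved cells, which is unlikely with one cell line under identical denaturing conditions. We therefore expect our ratios to reflect those at harvest in direction and approximate size, within ordinary label-free measurement noise.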